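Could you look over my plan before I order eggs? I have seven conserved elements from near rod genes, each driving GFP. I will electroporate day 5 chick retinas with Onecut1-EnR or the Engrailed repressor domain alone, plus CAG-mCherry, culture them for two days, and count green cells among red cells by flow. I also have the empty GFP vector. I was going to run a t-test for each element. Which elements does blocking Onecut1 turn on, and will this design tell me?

Add a bipolar-cell enhancer to the design and test it under both effectors. This fusion can raise even unrelated enhancers roughly two- to fourfold over EnR alone, perhaps through nonspecific activation or increased differentiation. Your t-tests could therefore pass elements with no specific response. The empty vector may stay almost dark in both arms and give you no warning.

1. Clone the bipolar enhancer into your GFP backbone and confirm that it gives countable signal at harvest. Add other unrelated references if you can, avoiding any enhancer or cell type that Onecut1 specifically controls.
2. Keep the empty vector to measure leakiness. Add a rhodopsin promoter, which should rise, and a Onecut1-dependent Thrb enhancer, which should fall.
3. Electroporate every reporter with each effector separately, always with mCherry. Use about four retinas per combination, and repeat the whole experiment independently.
4. For each reporter, divide the mean percentage of red cells that are green with Onecut1-EnR by the mean with EnR. Call this F.
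5. Calculate S = F(element) / F(bipolar). Call an element specifically induced only if it rises significantly and S clearly exceeds 1 in both experiments. You can fit a reporter-by-effector interaction to log percentages and require the confidence interval for S, adjusted for seven comparisons, to lie above 1.
6. Check that rhodopsin and Thrb moved in opposite directions, and inspect the raw percentages. High baselines cap F, while tiny baselines make it erratic.
7. Measure overlap between your hits and a rod reporter in another color. This confirms activity in rods, but cannot by itself establish specific induction.

Report elements that rise like the reference as indistinguishable from background, whatever their p-values, although some may hide modest real responses. Do not use fourfold as a cutoff, since that estimate rests on a single reference. Finally, passing this test does not show that Onecut1 acts directly.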